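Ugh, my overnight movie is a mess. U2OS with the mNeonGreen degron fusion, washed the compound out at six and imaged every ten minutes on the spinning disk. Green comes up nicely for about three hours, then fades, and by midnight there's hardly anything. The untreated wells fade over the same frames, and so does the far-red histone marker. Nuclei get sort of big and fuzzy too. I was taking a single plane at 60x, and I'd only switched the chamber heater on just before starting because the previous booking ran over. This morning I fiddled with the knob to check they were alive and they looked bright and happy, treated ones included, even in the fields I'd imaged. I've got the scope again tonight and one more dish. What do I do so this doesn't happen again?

This is almost certainly focus drift as the chamber warmed. Both colours faded, nuclei blurred, and refocusing restored the imaged fields, which rules out serious bleaching.

Tonight, heat the chamber for at least two hours with the objective and holder inside. Wash with warm medium, clamp the dish firmly and let it settle for 15 to 20 minutes before setting focus. If the booking overruns, delay the washout.

Turn on hardware autofocus and take five to seven planes, 1.5 µm apart, trimming exposure to compensate. Without a focus lock, use software autofocus on the histone channel, or a 20x or 40x air objective with a wider stack.

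Check focus three to four hours in, since that's when it slipped. Keep last night's sharp early frames for comparison.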